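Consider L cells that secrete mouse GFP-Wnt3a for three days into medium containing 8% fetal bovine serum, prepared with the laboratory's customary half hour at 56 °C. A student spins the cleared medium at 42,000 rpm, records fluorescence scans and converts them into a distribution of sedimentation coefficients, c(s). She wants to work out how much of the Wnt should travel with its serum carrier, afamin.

Each tagged molecule contributes roughly equal fluorescence, so a form's share equals its c(s) area divided by the total area. Free monomer is negligible. After background subtraction, therefore, afamin-bound share + large-assembly share ≈ 1.

Large assemblies already account for about half with intact afamin. Heating serum to 56 °C impairs carrier complex formation, lowering the first term and raising the second. She should thus predict a weak 7 S peak and mostly large assemblies, despite plentiful serum. These apparently remain active and dissociable by Wnt-binding proteins. To measure the loss, she should repeat the culture with that lot unheated, heated, and heated plus purified afamin.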